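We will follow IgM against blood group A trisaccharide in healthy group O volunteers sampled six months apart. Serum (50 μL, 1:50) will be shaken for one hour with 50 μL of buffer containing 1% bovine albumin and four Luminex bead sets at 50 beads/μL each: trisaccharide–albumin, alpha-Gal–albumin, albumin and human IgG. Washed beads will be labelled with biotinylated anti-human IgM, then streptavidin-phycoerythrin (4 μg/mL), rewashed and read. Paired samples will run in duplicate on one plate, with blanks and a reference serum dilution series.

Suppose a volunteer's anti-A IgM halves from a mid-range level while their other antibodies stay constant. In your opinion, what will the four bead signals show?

The first thing I'd check is whether the bead sets compete for anything. Each well holds 2,500 beads per set and 1 μL of serum, containing roughly 1 pmol of total IgM, of which perhaps 1–10 fmol is anti-A. At roughly 100,000 IgM molecules per fully covered bead, a set can hold about 0.4 fmol, and less at mid-range. Depletion should therefore be modest, and each set mostly captures different antibodies anyway.

Detection reagent could couple the signals if it ran short. However, an assumed 50 μL of your streptavidin-phycoerythrin supplies about 700 fmol, against perhaps a few to tens of femtomoles of bound biotinylated antibody. Free serum IgM has been washed away, so the anti-IgM should also be in ample excess at ordinary working concentrations. Halving one signal frees too little reagent to raise the others.

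Cross-reactivity is possible because both glycans have related terminal sugars. For alpha-Gal to fall appreciably, the lost anti-A would have to supply a large share of its signal. That is unlikely, as anti-Gal is abundant and overlaps more with anti-B than anti-A.

I expect the A-trisaccharide signal to fall clearly while the other three stay essentially unchanged. Its value interpolated from the reference curve should be about half, although raw fluorescence may fall somewhat less because of background and curvature. Alpha-Gal should remain at that volunteer's usual level, albumin should stay near background, and the IgG beads should stay low, or steadily elevated if the volunteer has IgM rheumatoid factor.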